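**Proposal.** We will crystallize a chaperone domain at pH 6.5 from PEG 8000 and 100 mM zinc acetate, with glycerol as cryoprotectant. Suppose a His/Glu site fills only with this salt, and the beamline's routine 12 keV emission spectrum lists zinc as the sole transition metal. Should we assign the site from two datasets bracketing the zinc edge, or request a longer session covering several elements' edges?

**Review.** Checking only the added element can conceal a mixture when that element binds weakly and a stronger competitor is available. Sites that fill with MnCl₂, for instance, can give a clear manganese jump while containing more zinc, probably because traces of zinc outcompete it.

Those conditions are reversed here. The added metal is among the tightest binders of histidine and carboxylates, it is present in vast excess over any impurity, and fluorescence offers no other candidate. Additional edges would have no plausible rival to test.

Take the shorter session. Collect low-dose data at 9.60 and 9.70 keV on one crystal, compare the anomalous maps on a common scale, and assign zinc if the site's peak rises sharply across the edge.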